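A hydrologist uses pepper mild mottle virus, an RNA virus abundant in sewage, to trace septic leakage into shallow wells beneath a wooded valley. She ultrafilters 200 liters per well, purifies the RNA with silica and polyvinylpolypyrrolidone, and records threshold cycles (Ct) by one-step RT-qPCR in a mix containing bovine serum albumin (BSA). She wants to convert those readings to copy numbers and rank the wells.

Each Ct arises from two processes: RNA is copied into DNA, and that DNA is amplified to a threshold T. Humic compounds that survive purification can impair the copying. Let N be the RNA input, f the fraction copied, and E the fractional amplification efficiency. Then T = Nf(1 + E)^Ct.

For equal inputs in extract and clean water, assuming equal E, it follows that f(water)/f(extract) = (1 + E)^ΔCt, where ΔCt is extract Ct minus water Ct. At full efficiency, a six-cycle delay therefore understates the virus 64-fold, enough to scramble her ranking.

The remedy must raise f, and BSA alone may scarcely change it. T4 gene 32 protein binds single-stranded nucleic acids, probably aids this copying step, and can recover several cycles. She should use it at 25 ng/µL with 400 ng/µL non-acetylated BSA in samples and standards. Tenfold dilution, by contrast, sacrifices about 3.3 cycles.

The algebra does not guarantee the benefit, for which evidence is sparse and inconsistent across labs. She should measure ΔCt using spiked target RNA with and without the protein, allowing for native virus, and dilute or repurify any extract still more than about two cycles late.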